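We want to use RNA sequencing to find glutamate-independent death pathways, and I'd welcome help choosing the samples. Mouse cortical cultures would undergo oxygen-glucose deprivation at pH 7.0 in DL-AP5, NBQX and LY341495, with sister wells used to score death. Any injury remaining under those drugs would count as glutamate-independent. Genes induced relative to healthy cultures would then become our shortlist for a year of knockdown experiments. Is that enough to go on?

Change the design before making libraries, because those samples would not isolate glutamate-independent death. At mildly acidic pH, glutamate acts directly on the proton-gated channel ASIC1a to increase its current, and your drugs do not stop this. The cocktail also adds injury. In deprived mouse cortical cultures, even when made with D-AP5, it produces a severalfold rise in extracellular glutamate and, at pH 7.0, more ASIC1a-dependent death. You could spend the year on genes reflecting damage from your own treatment.

1. Replace the racemate with pure D-AP5 at 50 µM. L-AP5 increases ASIC1a current in transfected cells, which makes interference in your injury model possible. Since you want broad receptor blockade, keep NBQX and LY341495, each at 10 µM.
2. Set pH after all additions, keeping matched media within 0.02 units.
3. Run 1 h of deprivation at pH 7.0 and 7.4, each with cocktail and with vehicle.
4. Run the whole set in Asic1a-knockout cultures too. This is the most valuable addition, because knockout largely prevents the harm added by the drugs. If you cannot get the mice, use PcTX-1 at 100 ng/ml, which suppresses the injury.
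5. Score sister wells for live/dead staining, LDH and medium glutamate. Do not classify samples as glutamate-driven from that last reading. The surplus may be stimulating ASIC1a, or escaping from cells killed by something else, such as loss of protective metabotropic signalling.
6. Collect RNA from independent culture preparations, including healthy controls for each genotype. Fit genotype, cocktail and their interaction at each pH.

The interaction identifies responses to the cocktail that depend on ASIC1a. Put those genes on a separate list, along with injury responses that disappear in the knockout, since glutamate remains a possible contributor to both.

For your knockdowns, prioritise genes induced by deprivation with and without blockers in both genotypes, and describe them as persisting without ASIC1a and under glutamate receptor blockade.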